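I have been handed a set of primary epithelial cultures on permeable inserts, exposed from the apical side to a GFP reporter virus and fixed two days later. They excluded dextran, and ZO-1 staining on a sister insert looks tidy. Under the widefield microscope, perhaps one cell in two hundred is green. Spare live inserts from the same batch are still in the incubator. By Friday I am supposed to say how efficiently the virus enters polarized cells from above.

My first thought is to count green cells in the top layer. But what is up there? Primary cultures can carry unpolarized cells on a sealed sheet, and neither dextran nor ZO-1 would warn me. Those cells meet the dose first and may display normally basolateral receptors. With positives this rare, they could be my entire signal.

So I need depth. I'll stain nuclei, ZO-1 and E-cadherin, mount with a spacer, and take full-height confocal stacks of preselected fields at steps of 1 µm or less. After tracing the monolayer with GFP hidden, I'll inspect each positive in XZ and YZ. Cells sharing their neighbors' nuclear level and junctional belt count as integrated. Cells above the belt get their own tally, as do doubtful ones. My answer is 100 × integrated positives / all integrated cells.

Can I dismiss the ones on top? Not yet, because epithelia can expel infected cells. I'll use the spares to compare overlying cell numbers with and without exposure, fix earlier time points and search apical washes. Green cells appearing first within the sheet and later above it would suggest real entry.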